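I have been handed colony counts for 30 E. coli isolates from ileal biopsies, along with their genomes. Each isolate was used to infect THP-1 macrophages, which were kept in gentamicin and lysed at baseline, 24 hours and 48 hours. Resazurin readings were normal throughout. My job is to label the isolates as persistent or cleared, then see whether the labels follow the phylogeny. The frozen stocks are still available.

The tree will only be as informative as the labels, and I cannot assign "cleared" yet. A bacterium that leaves its macrophage alive dies in the gentamicin, so a lineage that exits readily could pass for one that is easily killed. Resazurin averages over the well and can miss a minority of dying cells ejecting their contents. I need to count what comes out.

1. I will repeat the infections with separate wells for every harvest. After high-dose gentamicin, I will wash and lyse baseline wells for the starting count, L0, and move the others to low-dose drug.
2. Two hours before each harvest, I will wash at least twice and add antibiotic-free medium. Plating the final wash will reveal carryover.
3. At harvest, before any further washing, I will collect and plate the whole supernatant, spinning it down if bacteria are scarce. That gives S, in colony-forming units per well.
4. I will lyse and plate the same well's cells for L.

Division in the medium would masquerade as release, so each isolate needs a pilot in which I incubate macrophage-free supernatant and plate it at intervals. Optical density could miss those first doublings. If counts climb within two hours, I will shorten the window and confirm that I can still detect release.

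My table will hold retention, L/L0, release fraction, S/(S+L), and total recovery, (S+L)/L0. Low retention earns a provisional "cleared" only when release stays low over several windows. With high release, the label is "unresolved". Simply adding S cannot repair the old ranking, because earlier leavers are already dead.

Then I will map retention and release onto the tree separately. Little is known about how much of a survival deficit release explains, so I may find it low and similar everywhere. In that case, the original counts will serve.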